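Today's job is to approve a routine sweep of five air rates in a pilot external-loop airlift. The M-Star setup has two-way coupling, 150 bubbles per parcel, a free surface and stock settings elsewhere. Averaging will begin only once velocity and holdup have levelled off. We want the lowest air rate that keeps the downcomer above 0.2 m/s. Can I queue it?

Start-up transients would be most people's concern, but averaging waits until they have passed.

What stops me is that the things powering the flow are being counted in batches. A batch can carry all its members' volume yet hand on only part of their force, and then the surroundings respond too feebly although the inventory balances.

M-Star's default has been to multiply one bubble's force by the square root of the count, so 150 act like about twelve. I should expect to lose around 60% of the velocity, and would recommend far more air than we need. A glance at kLa wouldn't warn me, since lingering bubbles prop it up.

Before queuing, I'll check the third-law coupling exponent and make it 1, which recovers individual-bubble circulation at this scale, though it can destabilise industrial models. I'll drop to parcels of 50 if affordable, to reduce the remaining kLa bias. One air rate gets repeated with individual bubbles, and the sweep goes ahead once mean velocity, holdup and kLa each agree, with a steady surface and no gas fraction above one.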